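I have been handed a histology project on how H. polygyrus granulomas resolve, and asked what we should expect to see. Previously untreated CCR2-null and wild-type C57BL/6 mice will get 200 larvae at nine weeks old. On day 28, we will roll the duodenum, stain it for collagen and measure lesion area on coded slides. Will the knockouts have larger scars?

Scoring bias is the familiar complaint about histology, and coding the slides deals with it.

The harder problem is that I would be measuring recovery only in animals that recovered. If a defect makes the worst injuries fatal, those injuries never reach the microscope, and the defect looks mild.

Each lesion here marks a place where a larva grew in the wall. Around their exit, on days 7–9, this dose can kill unvaccinated CCR2-null mice with intestinal bleeding. Vaccinated ones survive and clear the infection, but ours will have no such help. I can't assume that failed healing is responsible, since invading bacteria or unchecked inflammation could be too. Still, I may get few knockout slides or none, and near-normal scars in survivors could falsely suggest that CCR2 hardly matters.

Before predicting scar size, I will try the challenge in a few knockouts, with humane endpoints set and pallor, posture, weight and faecal blood followed on days 6–10. Casualties will be examined for bleeding. If there are any, the main comparison becomes developing granulomas in both genotypes on days 5–6. Any day 28 measurements will appear beside survival figures, flagged as potentially selected.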